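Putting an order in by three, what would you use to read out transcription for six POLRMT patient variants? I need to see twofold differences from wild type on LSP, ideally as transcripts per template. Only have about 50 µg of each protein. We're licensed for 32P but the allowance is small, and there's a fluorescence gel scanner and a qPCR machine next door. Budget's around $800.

I'd order 250 µCi of alpha-32P UTP, or 100 µCi if that fits your allowance better, and do run-off assays on a denaturing gel. That resolves twofold differences comfortably and reveals truncated products. At 1 to 2 µCi each, 50 reactions use only 50 to 100 µCi. Isotope, NTPs and RNase inhibitor should fit the budget, but check the shipping fee.

Start with 10 µL reactions containing 20 nM LSP template giving a run-off of about 100 nucleotides, 20 nM POLRMT, 40 nM TFB2M and roughly 100 nM TFAM. Use 10 µM cold UTP and 200 µM of the other NTPs at 32 °C. Each takes under 30 ng of polymerase. Find the linear time range with wild type, then run three independent sets with wild type on every gel.

For transcripts per template, expose spotted dilutions of the reaction mix alongside the gel. Convert band signal to moles of UMP, then divide by the U count per transcript and the moles of template. Low UTP can exaggerate nucleotide binding defects, so retest weak variants at 100 µM.

To keep all four NTPs high, you could instead order gamma-32P ATP, T4 polynucleotide kinase and the RNA trimer AAA (+1 to +3), and prime with about 10 µM end-labeled trimer. Avoid AA, which slips or forms a dead end, and AAG, which primes poorly. The run-off's share of lane counts, including unused primer, times the primer concentration gives primed transcript concentration. This takes more material, about 100 nM template, 300 nM TFAM and 1 µM each of POLRMT (1.4 µg per reaction) and TFB2M.

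If isotope can't arrive in time, order SYBR Gold and DNase I, and scan larger reactions against RNA standards. I'd skip RT-qPCR, where twofold is only one cycle and leftover template interferes.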